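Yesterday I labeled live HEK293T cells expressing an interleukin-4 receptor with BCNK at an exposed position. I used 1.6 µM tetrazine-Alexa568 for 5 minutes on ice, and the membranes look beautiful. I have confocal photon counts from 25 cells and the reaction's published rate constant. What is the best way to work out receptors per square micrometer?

The usual first move is calculating yield from 1 − exp(−k[dye]t). Cells, however, label briefly and then crawl, reaching perhaps 20%. Pushing harder gains little, and extra dye can harm them.

Instead, repeat with a cytoplasmic eGFP fusion. Calibrate the brightness of eGFP and BCNK-reacted dye by solution fluorescence correlation spectroscopy at matching settings. Divide each channel's mean membrane counts by (dwell time × brightness), then divide eGFP's result by 0.8. The dye-to-eGFP ratio is your yield, and dye density divided by yield gives receptor density. Reports conflict, so check that 20% yourself.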